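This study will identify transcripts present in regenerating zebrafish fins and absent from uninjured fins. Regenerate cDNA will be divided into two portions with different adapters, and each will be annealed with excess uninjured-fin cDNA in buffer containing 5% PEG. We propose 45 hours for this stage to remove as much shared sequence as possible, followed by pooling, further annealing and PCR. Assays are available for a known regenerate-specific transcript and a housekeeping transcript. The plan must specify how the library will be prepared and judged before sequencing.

The main comparison will be between two polyethylene glycol (PEG) concentrations in the second hybridization, because this choice may determine whether there is a library to analyze. In suppression subtractive hybridization of embryonic stem cell cDNA, holding PEG at 5% leaves no amplifiable library once the first step exceeds about 18 hours. Raising it to 15% at pooling permits amplification after 45 hours and improves enrichment of a transcript absent from the driver more than tenfold. Crowding probably helps the few remaining single strands form hybrids carrying both adapters.

The time limit is not established for fin cDNA, so we will test the increase on a divided sample.

1. We will denature each tester portion with a 35-fold excess of driver, borrowing the stem cell working condition, and anneal for 45 hours in 5% PEG.
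2. We will pool the portions without further denaturation, measure the volume and divide it equally.
3. One half will be brought to 15% PEG. The stock volume needed is the sample volume multiplied by (15 − 5)/(stock percentage − 15). A 7 µl half therefore takes 2 µl of 50% stock.
4. The other half will receive an equal volume of matching solution containing 5% PEG, so that DNA concentrations remain the same.
5. Both halves will anneal for 24 hours and undergo identical end filling and PCR, with the same input volumes and cycle numbers.
6. We will compare yield by running equal volumes of product on a gel.
7. For each half that amplifies, we will measure the regenerate-specific transcript relative to the housekeeping transcript. Dividing this ratio by the same ratio in unsubtracted tester will give the enrichment.

Yield and enrichment will be reported separately. An empty 5% lane will not be read as evidence that regenerating fins lack specific transcripts, and a low residual housekeeping signal will not disqualify a library, since shared sequences persist at low levels. We will sequence the preparation that combines amplifiable product with the higher enrichment.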